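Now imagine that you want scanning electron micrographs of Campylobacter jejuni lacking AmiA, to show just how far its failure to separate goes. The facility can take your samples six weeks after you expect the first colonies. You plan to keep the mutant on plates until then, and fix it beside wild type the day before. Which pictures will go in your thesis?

On that schedule, you'll get pictures that are too mild. This mutant grows better with restreaking and sheds its longest chains within about five passages. We have that from looking at plates and micrographs, without chain counts, but you should plan around it. Higher resolution won't restore missing chains, and a clean genome won't warn you that they've gone. So number your passages. Fix cells from the earliest isolates, clumps and all, and fix their descendants five passages later at the same plate age. Use the early sample to show severity, and print the later one beside it.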